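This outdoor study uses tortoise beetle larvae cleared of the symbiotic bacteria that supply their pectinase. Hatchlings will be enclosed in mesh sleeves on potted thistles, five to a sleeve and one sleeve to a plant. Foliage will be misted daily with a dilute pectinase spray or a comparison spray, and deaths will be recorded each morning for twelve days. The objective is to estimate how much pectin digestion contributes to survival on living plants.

Plants will be randomised to vehicle, active pectinase, boiled pectinase, mass-matched ovalbumin or galacturonic acid, all with the same surfactant. We expect partial rescue from both boiled enzyme and ovalbumin, because sprayed protein is freely available while leaf protein remains behind walls these larvae barely open. Active enzyme versus vehicle would therefore overstate the contribution of digestion.

The primary contrast will be active versus boiled enzyme, in a Cox model with a sleeve random effect. Ovalbumin versus vehicle will estimate the general protein benefit. Galacturonic acid versus vehicle will test whether the breakdown product nourishes. Assays will confirm inactivation and activity in spray and gut. If boiled enzyme outperforms ovalbumin, we will look for residual activity or contaminants.

Planning assumes 50% survival with vehicle, 90% with active enzyme and 70% with either protein control. At 80% power and two-sided α = 0.05, n ≈ 7.85 × [p₁(1−p₁) + p₂(1−p₂)]/(p₁−p₂)² gives about 90 larvae for the harder comparison, 0.5 against 0.7. An assumed within-sleeve correlation of 0.1 multiplies this by 1.4, requiring 26 sleeves per arm. Because the midpoint rests on limited evidence, we will recalculate at 60% and 80% and pilot the controls before fixing numbers.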